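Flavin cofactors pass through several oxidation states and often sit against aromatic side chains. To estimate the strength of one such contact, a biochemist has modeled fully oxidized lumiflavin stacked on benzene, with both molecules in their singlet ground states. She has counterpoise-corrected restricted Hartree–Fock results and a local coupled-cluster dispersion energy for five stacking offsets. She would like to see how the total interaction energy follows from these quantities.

Split the interaction into mean-field and correlation parts. Keeping only dispersion from the latter gives HFLD: ΔE_int ≈ ΔE_HF + E_disp.

The terms are computed separately, so the restricted determinant needed for E_disp need not supply ΔE_HF. For a semiquinone radical, that freedom would matter: one would start from unrestricted energies and reconsider only upon finding strong spin contamination.

Her flavin is fully oxidized, however, and both partners are closed shells with no spin density. The ordinary expression therefore holds, and she should add E_disp to her restricted ΔE_HF at each offset.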